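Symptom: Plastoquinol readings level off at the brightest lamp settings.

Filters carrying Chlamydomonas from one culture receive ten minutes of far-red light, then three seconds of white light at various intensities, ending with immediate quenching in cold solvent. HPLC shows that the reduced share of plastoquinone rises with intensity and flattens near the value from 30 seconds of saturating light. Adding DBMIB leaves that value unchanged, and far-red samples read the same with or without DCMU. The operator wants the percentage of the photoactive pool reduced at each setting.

Diagnosis: The plateau is consistent with ordinary saturation of the rapidly accessible pool.

A brief saturating reference can mislead when treatments last for minutes. Over that time, plastoquinol probably exchanges with stored plastoquinone, so even moderate light can reduce more of the total than the reference does, despite agreement with DBMIB. Here the cells start oxidized and receive only three seconds of white light. They have much less time for exchange than the reference itself, so the usual scaling is appropriate.

Action: For each extract, divide the untreated plastoquinol signal by that of an aliquot fully reduced with 5 mM NaBH₄. This gives F, the reduced fraction of the total. Take F_ox from the far-red samples and F_red from the saturating samples, then calculate 100 × (F − F_ox)/(F_red − F_ox).

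Plot this against intensity and read it as reduction of the photoactive pool. Include F, both references and the lighting details in the report. Carry the reference uncertainty into the error bars, and retain points that scatter slightly above 100%. The plateau needs no further troubleshooting.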